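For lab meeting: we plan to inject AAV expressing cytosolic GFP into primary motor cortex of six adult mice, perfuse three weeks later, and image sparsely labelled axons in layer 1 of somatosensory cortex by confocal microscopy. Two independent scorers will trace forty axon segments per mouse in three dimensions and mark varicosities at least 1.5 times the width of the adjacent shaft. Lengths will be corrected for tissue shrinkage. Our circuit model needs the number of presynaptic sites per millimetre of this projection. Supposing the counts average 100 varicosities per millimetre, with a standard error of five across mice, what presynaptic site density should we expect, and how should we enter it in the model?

I have 100 swellings per millimetre, and the model needs presynaptic sites. With six mice, a standard error of five gives a 95% interval of about 87 to 113, but that says nothing about a bias shared by every animal.

Three-dimensional tracing deals with foreshortening, sparse labelling limits confusion between crossing axons, and shrinkage is corrected. Two scorers guard against idiosyncratic calls, although both would count a convincing swelling whatever caused it.

That makes me look at the preparation. Strong GFP expression can make axons swell, though three weeks is routine and I have no particular reason to suspect toxicity. Perfusion is harder to dismiss. Oxygen deprivation before the fixative arrives, along with osmotic stress during fixation, can bead thin axons. Cytosolic GFP would fill those beads just as it fills boutons, and a correction to length would not remove them. All six mice could therefore agree closely on an inflated count.

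Even perfect preservation would not make the conversion one to one. A mitochondrion can widen an axon without a synapse, while a real active zone can sit on a stretch that barely bulges, although some labs find a close match between swellings and synapses and others do not. Many shafts are also near or below confocal resolution, so the 1.5-fold width threshold will miss some small boutons. These errors run in opposite directions, and I have no grounds for assuming that they cancel.

I can estimate the net error in spare sections from the same brains by staining for Bassoon and Homer1, then counting apposed puncta whose Bassoon lies within the GFP axon. That count must cover shafts as well as swellings, at a resolution sufficient to exclude neighbouring synapses.

I expect a density of the order of 100 sites per millimetre, but entering 100 ± 5 risks building a systematic error into the model as a precise measurement. I would treat 100 as a placeholder and take the final density and its uncertainty from the marker-based count.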